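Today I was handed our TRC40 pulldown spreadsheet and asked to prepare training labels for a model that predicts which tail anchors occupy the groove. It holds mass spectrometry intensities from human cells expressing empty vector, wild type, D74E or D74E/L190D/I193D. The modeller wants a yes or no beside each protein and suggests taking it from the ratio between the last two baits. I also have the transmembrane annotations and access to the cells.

A quick pass would label everything retained by the aspartate mutant "no", and the model could learn that histidine prevents groove binding. Those aspartates change selectivity. Ordinary clients drop, but golgin-84, CASP and giantin, which share a central transmembrane histidine, stay or become enriched. A new negative patch may accommodate them. I need to settle those labels first.

1. I will inspect each transmembrane segment. Mean Kyte–Doolittle hydropathy near or above Sec61β's 2.05 favors trapping, with exceptions either way. Separately, I will flag central histidines. I cannot assume that lysine or arginine acts similarly. Backup pathways will not guide my flags, since Sec61β has them and still needs the groove for trapping.

2. I will repeat the four conditions with D74E/L190K/I193K alongside, immunoprecipitating from ultracentrifuged cytosol without detergent or crosslinker. This opposite-charge mutant is the most important addition.

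3. I will divide client signal by bait signal, then divide each construct's value by the D74E value, watching for gains as well as losses. I will confirm by blot, because a real client may shift only about twofold in mass spectrometry.

4. Loss with aspartates earns a "yes". Retention with aspartates but loss with lysines earns a provisional "yes, charge-sensitive". Retention with both suggests another mode, perhaps chaperoning, so I will hold those proteins out, along with any not yet tested.

5. I will check by immunofluorescence that trapped clients become diffuse, and use digitonin washout to see whether that pool is cytosolic. Ordinary clients should regain at least some normal localization with the aspartate mutant.

6. I will measure client levels after depleting TRC40 and WRB together, and keep that in a separate column, since needing the pathway is a different question.

The charge explanation is a hypothesis based on a few related golgins with overexpressed bait. I will mutate the histidine before we trust it as a feature, and tell the modeller that co-purification does not prove targeting.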